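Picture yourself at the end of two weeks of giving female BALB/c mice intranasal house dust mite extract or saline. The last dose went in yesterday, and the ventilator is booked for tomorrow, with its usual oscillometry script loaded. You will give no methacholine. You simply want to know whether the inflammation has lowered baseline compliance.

That script will make these lungs look almost normal. Expect compliance to be down about 3% by oscillometry and 6% by partial pressure–volume loops, but about 35% when you start from airless lungs. So finish with a terminal, full-range loop. Under deep anesthesia, give pure oxygen for about five minutes, then occlude the airway for another five. Inflate slowly to 40 cmH₂O, deflate to −10, and take the deflation slope around 3–7 cmH₂O as your primary outcome. Never call compliance normal because the smaller maneuvers found nothing.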